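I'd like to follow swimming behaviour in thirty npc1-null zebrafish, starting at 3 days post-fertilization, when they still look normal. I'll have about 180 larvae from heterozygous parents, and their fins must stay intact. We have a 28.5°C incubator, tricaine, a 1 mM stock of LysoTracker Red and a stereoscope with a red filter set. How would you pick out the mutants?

Your available marker enters normal animals as well as affected ones, so the time at which you look matters. Tissues that load almost equally can become easy to tell apart later, if one lets go of the marker more slowly.

That is how these larvae behave. Straight out of LysoTracker, mutants are only marginally brighter, so an immediate pick would mix in siblings and weaken any swimming difference. The mutants keep their fluorescence much longer, presumably because of enlarged lysosomes, and you should select on that.

Dilute the stock 1:1000 and stain for an hour in the dark, including a dish of known wild types. Rinse three times, then leave them in dye-free egg water in the dark incubator for two hours. Anesthetize in 0.16 mg/ml tricaine and examine the olfactory placodes, just in front of the eyes. Provided the wild types have faded, keep the larvae whose placodes are still bright.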